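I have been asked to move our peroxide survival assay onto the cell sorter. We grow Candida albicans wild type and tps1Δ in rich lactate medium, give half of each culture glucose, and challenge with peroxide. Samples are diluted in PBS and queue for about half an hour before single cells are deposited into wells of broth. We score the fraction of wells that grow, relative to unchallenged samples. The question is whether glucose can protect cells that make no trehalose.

That queue worries me. PBS can kill this mutant within 20 minutes, apparently by hypoosmotic shock. My readout equals true survival multiplied by d(challenged)/d(unchallenged), where d is the fraction surviving the buffer. If peroxide or glucose changes d, I could see reproducible protection that isn't real.

I'll first hold both strains, under every treatment, in PBS, growth medium and 1 M sorbitol for the longest wait, then sort and divide each recovery by that from medium. Provided sorbitol recovers them well, every sample goes into it. Until then, I can't call trehalose unnecessary.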